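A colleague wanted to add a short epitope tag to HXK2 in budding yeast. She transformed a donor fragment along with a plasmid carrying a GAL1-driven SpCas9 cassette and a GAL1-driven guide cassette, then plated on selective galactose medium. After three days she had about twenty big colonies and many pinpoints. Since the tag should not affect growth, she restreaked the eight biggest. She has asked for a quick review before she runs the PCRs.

She should put the plate back in the incubator and pick the small colonies instead. Her plasmid has two GAL1 promoters, and recombination between them tends to give big colonies that are poorly edited. Those cells have probably lost part of the editing machinery while keeping the marker. Cells with an intact plasmid are slowed by making Cas9 and repairing breaks, however harmless the tag is.

By day four or five at 30°C, she can take eight to twelve small, well-separated colonies, noting their size before restreaking. She should test them by PCR with primers outside the donor arms and sequence only the clean positives, because smallness does not prove editing. Her eight big picks are worth running alongside them to show how much the classes differ with this construct. Once the plasmid is removed, a good clone should grow like the parent.

This advice depends on the duplicated promoter. A plasmid with a single GAL1 promoter can also give mixed sizes, with no known advantage to picking small.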